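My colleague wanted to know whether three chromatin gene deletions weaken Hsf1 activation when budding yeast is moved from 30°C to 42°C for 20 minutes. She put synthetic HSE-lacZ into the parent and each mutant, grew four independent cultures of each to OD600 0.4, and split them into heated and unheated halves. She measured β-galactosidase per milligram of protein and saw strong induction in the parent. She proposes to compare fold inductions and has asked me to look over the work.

Her design is suitable, and she can go ahead with the reporter she has.

Reporter choice becomes a problem when a construct validated with heat is used to judge other stresses. HSE-lacZ may show peroxide activation yet scarcely show glucose starvation, and Hsp26-GFP and Btn2-GFP may behave the other way round. In such a survey, screening with one type and insisting on confirmation by the other can erase both responses, so both types must be built and tested for each stress. Labs have not all found the same pattern, and anyone extending this work should check it with a pilot.

Here the only treatment is heat, applied to exponential cultures. Any of the three reporters should serve for that, and her parent strain shows that this one does. She should finish in the ordinary way.

1. Check that the enzyme readings were in the linear range, and that both halves of each culture were handled alike apart from temperature. Her density is within the appropriate OD600 range of 0.2-0.8.
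2. Divide each culture's heated activity by its own unheated activity.
3. Compare the log ratios of each mutant with those of the parent, using independent cultures as replicates and allowing for three comparisons. Give confidence intervals.
4. Show the basal and heated activities too, because a raised baseline can shrink the ratio without lowering the final signal.
5. Include a construct with mutated heat shock elements to tie the induction to Hsf1.
6. If a mutant fails to induce, verify that its reporter is functional. A second stimulus that induces this construct in the parent, such as a piloted peroxide dose, can provide that control.

She can then state which deletions reduce heat-induced Hsf1 reporter activity. Building tagged strains in all four backgrounds is unnecessary for that conclusion.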